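An experiment keeps running while its owner waits, and early effects may be erased along the way. Natural killer cells in mixed blood cultures make less interferon after three days in low oxygen. Wait a week for a stronger effect and the comparison flips, probably because the control cells have divided and lost output. In any field, a longer wait can remove the very thing being sought.

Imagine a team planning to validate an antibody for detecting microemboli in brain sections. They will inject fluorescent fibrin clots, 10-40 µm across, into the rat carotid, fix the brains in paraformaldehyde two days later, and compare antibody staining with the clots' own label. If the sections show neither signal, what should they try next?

More clots or a brighter dye would be tempting. Yet the plan places a long gap between creating a target and looking for it, and ordinary turnover can fill such a gap. The lodged clots are the early effect here, and the two days are the overlong culture. Unlike the cells' response, nothing reverses: the target simply goes. The team might blame good surgery or abandon a useful antibody.

They should look sooner. Small fibrin clots can be undetectable in both the vessels and the surrounding tissue of rat brain within 24 hours, although they survive for days in mice. The evidence is slim, so a pilot is warranted, with brains taken immediately and at 1, 3, 6 and 24 hours. The first group should show whether the label survives processing. A low, known dose of differently coloured plastic microspheres, which last for days, will verify delivery. The antibody can then be tested at a time when labelled clots are plentiful.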